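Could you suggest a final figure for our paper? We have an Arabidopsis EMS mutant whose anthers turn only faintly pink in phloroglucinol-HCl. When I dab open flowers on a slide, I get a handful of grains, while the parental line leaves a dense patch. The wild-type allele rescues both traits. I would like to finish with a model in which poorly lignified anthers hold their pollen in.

Your pollen counts all come from outside the anther, where trapped pollen and missing pollen look alike. The stain cannot decide between them. It mainly reports coniferaldehyde residues, and pale anthers can retain lignin and open normally around aborted grains. Rescue is equally compatible with two independent effects.

Build the figure from these comparisons, with at least three biological replicates per genotype.

1. Above all, Alexander-stain intact anthers and examine toluidine blue sections from stages 11 to 13. Look for an open septum at 12, an open stomium at 13, and any pollen loss.
2. Check survivors by DAPI staining and in vitro germination.
3. Compare endothecium autofluorescence in cleared anthers at fixed confocal settings (405 nm excitation, 420–530 nm collection). Retained signal suggests altered composition.
4. If you discuss seed set, test mutant pistils with parental pollen and cross heterozygotes reciprocally with the parent.

Draw trapped pollen only if anthers stay shut or open late with grains inside. If they open on time and hold green, collapsed grains, show abortion and present the staining separately.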